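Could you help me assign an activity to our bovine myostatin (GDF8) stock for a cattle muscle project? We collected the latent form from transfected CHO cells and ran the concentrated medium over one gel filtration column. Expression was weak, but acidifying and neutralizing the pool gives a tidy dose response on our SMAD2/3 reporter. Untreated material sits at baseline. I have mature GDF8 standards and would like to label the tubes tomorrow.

A value taken straight from those standards could credit myostatin with activity from CHO proteins. Acid may awaken latent TGFβ, for example, which would give the same quiet baseline and tidy titration. This background is poorly characterized, but weak expression makes it especially worth measuring.

1. Purify empty-vector medium, matching volume, fractions and concentration factor. Hold this mock, your stock and buffer at pH 2.5 for one hour, then neutralize.
2. Titrate each below saturation, with and without 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Verify that it abolishes a comparable standard dose.
3. Turn the readings into concentrations, subtract the blocked value from the unblocked one and multiply by the dilution. Check agreement across dilutions and recovery of standard added to activated mock.
4. Expect the resistant activity to resemble the mock. If it dominates, purify further.
5. Test untreated stock on reporters transfected the previous day with the activating protease TLL2, including mock, GASP1 and no-TLL2 controls. Efficiency may differ from that of acid.

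Label the tubes with GASP1-sensitive activity in mature GDF8 equivalents.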